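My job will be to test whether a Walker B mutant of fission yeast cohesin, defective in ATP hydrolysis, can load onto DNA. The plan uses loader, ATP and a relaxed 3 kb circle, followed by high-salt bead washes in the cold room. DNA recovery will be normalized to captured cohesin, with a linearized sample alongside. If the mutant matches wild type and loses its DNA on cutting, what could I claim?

Unequal capture of the two proteins is the obvious objection, but the normalization deals with that. What bothers me more is that I'd be disabling a late step and reading a signal that might arise before it. Anything upstream of a block can look healthy however little gets through. I remember that worms lacking rskn-1 show extra activated kinase in their gonads, although crosses indicate reduced signalling. Possibly the lost protein both passes the message on and feeds back to dampen it.

For me, retained DNA would be the bright stain, and entry into the main ring the true output. Confusing them would overrate the mutant and have me announce that hydrolysis is dispensable.

Cohesin does have such an upstream state. Without hydrolysing ATP, it encloses DNA between Smc3 and the loader. Cold salt breaks the electrostatic grip but leaves circles trapped, and cutting frees them. I could therefore claim only salt-resistant entrapment.

To measure loading, I'll move half the washed beads to 32°C for 60 minutes in 500 mM NaCl without nucleotide, leaving half on ice. That treatment removes the intermediate and retains hydrolysis-loaded rings. I'll confirm the timing for this mutant with a time course, check that cohesin stays on the beads, and compare the two proteins by their warm-resistant DNA.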